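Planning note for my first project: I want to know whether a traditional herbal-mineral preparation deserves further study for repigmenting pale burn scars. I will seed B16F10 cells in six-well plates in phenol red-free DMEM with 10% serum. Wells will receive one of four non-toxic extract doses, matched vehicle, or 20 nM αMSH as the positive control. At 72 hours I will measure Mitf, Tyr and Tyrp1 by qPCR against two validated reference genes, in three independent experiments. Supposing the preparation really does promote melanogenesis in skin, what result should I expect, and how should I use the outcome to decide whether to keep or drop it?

If the preparation works the way αMSH does, through cAMP and MITF, I expect Tyr and Tyrp1 to rise with dose. Mitf could be flat, since its induction peaks within hours and may have subsided by day three. The αMSH wells will show whether the downstream response is still visible then. Toxicity, solvent effects and drifting reference genes are already covered.

But my supposition is only that the preparation makes skin produce more pigment, and that need not involve these transcripts. What could the mineral fraction do? Tyrosinase is a copper enzyme whose output depends on metal loading, maturation, turnover and melanosomal pH. A preparation that supplied copper or made melanosomes less acidic could increase melanin with all three mRNAs unchanged. I don't know that this one does, but nothing in my plan excludes it. The αMSH control would work perfectly while I recorded a false negative.

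So I need to measure pigment itself. Phenol red-free medium helps, although plant polyphenols can brown and minerals can scatter light, so the extract could mimic melanin in an absorbance reading. Extract incubated without cells and processed identically would reveal that background.

Even pigment has limits here. Pale scars may lack melanocytes or contain inactive ones, and recovery can depend on migration, keratinocyte signals and melanosome transfer. Some plant ingredients, such as psoralens, also need ultraviolet light. A mouse melanoma monoculture in a dark incubator misses most of this.

A truly effective preparation could therefore give either raised or flat transcripts, and dropping it on qPCR alone carries a real risk of discarding something useful. I will add parallel wells for cellular and secreted melanin, normalized to cell number, with cell-free extract blanks. A reproducible, dose-related pigment increase means I keep it, whatever the mRNAs do, while raised transcripts alone are a weaker lead. If both are flat and αMSH works, I will conclude only that it does not directly stimulate these cells, and leave any final rejection to a pigmented human skin model.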